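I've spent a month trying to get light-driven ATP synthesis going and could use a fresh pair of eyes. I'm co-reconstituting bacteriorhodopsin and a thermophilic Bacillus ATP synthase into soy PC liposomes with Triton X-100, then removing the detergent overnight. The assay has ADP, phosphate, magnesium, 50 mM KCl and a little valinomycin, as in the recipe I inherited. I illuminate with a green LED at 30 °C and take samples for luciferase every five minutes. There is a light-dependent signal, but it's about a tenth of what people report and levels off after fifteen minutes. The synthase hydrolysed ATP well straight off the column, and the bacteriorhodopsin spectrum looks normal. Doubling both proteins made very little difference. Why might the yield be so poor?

Most likely the vesicles are too leaky to build enough proton motive force, with residual Triton the main suspect. That would also explain why extra protein didn't help. Try three or four changes of fresh Bio-Beads, about 80 mg/mL each, and fresh lipid, since soy PC oxidises readily.

Next comes mixed bacteriorhodopsin orientation, which makes the pumps cancel. Insert it into preformed liposomes at roughly Triton saturation, avoiding full solubilisation, and include about 10% phosphatidic acid.

To distinguish these, trap pyranine inside and apply a small external acid pulse with valinomycin present. Equilibration within seconds means a leak. Tight vesicles that barely acidify in light point to orientation or dim illumination, so check whether halving the light halves the rate, and use a brighter LED if so.

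If acidification is good, suspect the synthase, since hydrolysis off the column doesn't prove coupling. Check for ATP-driven ACMA quenching after reconstitution, and repurify if it's absent. Also try synthesis without valinomycin, an easy test on your current vesicles, because it removes the electrical component that helps drive this enzyme.

The plateau may simply be hydrolysis catching up with weak synthesis. If ATP falls after you switch off the light, trap it with hexokinase and glucose, and measure glucose 6-phosphate instead.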